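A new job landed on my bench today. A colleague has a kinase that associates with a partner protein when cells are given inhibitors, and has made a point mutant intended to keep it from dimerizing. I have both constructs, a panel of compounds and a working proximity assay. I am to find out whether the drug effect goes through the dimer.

Binding comes first, for every compound on both purified proteins. The mutation lies outside the pocket, but it could still disfavor the conformation a particular drug prefers. A response would then fade for lack of bound drug, and equal bands on a blot would never warn me. Nor can one compound vouch for another.

Tracer competition will do. I need a separate tracer Kd for each protein, and protein concentrations comfortably under the IC50s, so that Ki = IC50 / (1 + [tracer]/Kd) holds.

After that I'll titrate dimerization and partner association side by side in cells, going higher wherever affinity has dropped. I want the fold changes in Ki and both EC50s, plus amplitudes before normalization.

The mutant answers the question only for drugs that still bind properly and no longer dimerize it. For those, disappearance of the effect favors a dimer requirement, and persistence argues against one. For the rest I'll try another interface substitution, and if none passes, I'll say we still don't know.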